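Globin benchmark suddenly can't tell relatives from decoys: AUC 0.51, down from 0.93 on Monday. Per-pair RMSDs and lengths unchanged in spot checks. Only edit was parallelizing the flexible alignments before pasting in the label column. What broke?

Almost certainly the parallel jobs returned in a different order, and the pasted labels now belong to the wrong pairs. That leaves every RMSD and length correct while giving the chance AUC you'd expect from shuffled labels.

1. Compare the pair IDs, row by row, between today's output and the label file or Monday's table. Check the whole list, since the first few rows may still agree.
2. Join the labels on query and target IDs, including chain or domain, and recompute the AUC. It should return to about 0.93 without rerunning any alignments.
3. Check that the join is one to one, with Monday's row count and class totals. This catches dropped jobs, duplicate retries and swapped query and target names.
4. If the AUC stays low, compare all scores with Monday's by ID. Workers sharing a temporary filename can overwrite each other's results, which spot checks could miss. Give each job its own directory and rerun.

If the output has no IDs, rerun with one worker or an order-preserving call, such as Python's Pool.map or GNU parallel with --keep-order. From now on, have each worker return the pair IDs with its scores, so that row order never matters. Retrain anything fitted to the mislabeled table, too.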